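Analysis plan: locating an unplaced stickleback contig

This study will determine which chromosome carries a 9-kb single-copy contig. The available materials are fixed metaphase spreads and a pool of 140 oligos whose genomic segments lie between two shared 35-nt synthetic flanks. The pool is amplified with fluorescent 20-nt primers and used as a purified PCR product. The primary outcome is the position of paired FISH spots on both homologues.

Labelling. Primer labelling supplies one dye per strand, which may be insufficient for so short a target. We will therefore add four secondary oligos, comprising each flank sequence and its reverse complement. Each will omit the 2 nt bordering the genomic segment and carry the primers' dye at both ends.

Rationale. The two product strands both hybridize and together present four different flanks. Ordering only two secondaries would cap labelling at three dyes per strand, whereas four allow five. Annealing among secondaries is not expected to cancel that advantage.

Hybridization. About 1 µL of a 10 µM secondary premix and 1 µL of probe will go into formamide, SSC and dextran sulfate mix, totalling 18–20 µL. The whole mixture will be denatured, left on denatured slides overnight at 37°C, and washed normally.

Validation. Dye counts are theoretical ceilings, and the supporting evidence is limited to plant material. Before assigning the contig, we will measure spots and background with zero, two and four secondaries at one exposure, checking that intensity rises in that order.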